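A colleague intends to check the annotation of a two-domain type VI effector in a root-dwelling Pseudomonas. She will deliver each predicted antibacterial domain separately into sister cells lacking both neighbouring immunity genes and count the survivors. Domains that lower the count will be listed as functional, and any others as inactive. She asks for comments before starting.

Sister cells are the natural first choice, but their survival cannot establish inactivity. In Aeromonas, a functional, secreted domain spares unprotected kin for unknown reasons, and she should check for this in her Pseudomonas. For any apparently harmless domain, she should confirm secretion and express it in another species, in the periplasm if it targets the wall. If it is toxic, she should map immunity there, combining stronger induction with an attacker stripped of other antibacterial effectors, which would mask its killing. Until then, she should list it as unresolved.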